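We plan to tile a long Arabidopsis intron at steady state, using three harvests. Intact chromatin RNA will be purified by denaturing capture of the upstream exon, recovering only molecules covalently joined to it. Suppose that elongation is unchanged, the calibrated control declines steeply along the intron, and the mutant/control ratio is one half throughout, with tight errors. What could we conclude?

A flat ratio makes me ask whether two populations with opposite trends have been added together. In ordinary washed chromatin, slowly degraded excised introns may supply a 3'-weighted signal that offsets the nascent gradient. Faster splicing can then pass for reduced initiation.

That requires excised introns in the measured sample. They are no longer joined to the upstream exon, so your capture excludes them. Your control's steep decline also shows that the gradient is intact. Faster splicing would remove proportionally more signal at the low, 3' end and tilt the ratio downward.

With elongation unchanged, uniform halving therefore supports roughly halved productive initiation. Go ahead with the usual nascent RNA interpretation, and report the estimate with its replicate error.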